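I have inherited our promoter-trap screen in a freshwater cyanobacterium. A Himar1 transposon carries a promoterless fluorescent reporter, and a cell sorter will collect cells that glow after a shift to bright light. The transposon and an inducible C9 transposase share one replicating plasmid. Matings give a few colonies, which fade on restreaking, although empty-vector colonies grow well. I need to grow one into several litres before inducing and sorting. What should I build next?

More matings won't help if the strain dies during scale-up. Leaky C9 may be destroying its plasmid or hitting essential genes, so I want the most active enzyme these cells can keep. I'll build E137K, leaving glutamine at 131, behind both an inducible promoter and a theophylline riboswitch. Inducing extra cells can make up for its lower activity.

That combination persists and transposes in Chlamydia, but my host needs checking. I'll passage it under selection beside empty vector for the whole scale-up period, falling back to Q131R alone or wild type if necessary.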